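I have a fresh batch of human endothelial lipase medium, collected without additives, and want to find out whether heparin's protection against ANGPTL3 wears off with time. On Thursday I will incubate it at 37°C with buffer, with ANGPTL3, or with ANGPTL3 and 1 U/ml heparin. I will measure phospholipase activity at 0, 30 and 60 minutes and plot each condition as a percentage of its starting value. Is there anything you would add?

Add a series with heparin alone, and judge protection against that. Your dose can make the soluble enzyme decay around 1.7 times faster even while ANGPTL3 is completely blocked. Compared with buffer, protection would then seem to fade, and plotting percentages of starting activity would preserve the illusion.

Mix all four conditions cold, putting heparin in ahead of ANGPTL3. Include samples at 5, 10 and 20 minutes, since little activity may survive the hour. Read them at room temperature and subtract the blank from each linear rate.

At every time point clearly above background, divide the rate with heparin and ANGPTL3 by the heparin-only rate, then subtract the result from one. Do likewise for ANGPTL3 against buffer to confirm that the inhibitor works. Lasting protection keeps the first value near zero, however quickly both heparin curves fall.

Support for the faster decay is still slim, so estimate your own decay constants from ln(activity) against time. Also add heparin to a buffer aliquot just before reading, where an immediate fall would suggest assay interference.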